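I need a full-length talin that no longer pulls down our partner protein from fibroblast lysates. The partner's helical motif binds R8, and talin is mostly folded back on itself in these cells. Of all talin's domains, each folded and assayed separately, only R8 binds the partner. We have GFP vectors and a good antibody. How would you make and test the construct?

Cutting into a protein that folds against itself makes me ask what else the cut might release. In truncation series, a longer deletion sometimes revives activity that a shorter one killed, possibly by removing an obstructive remnant. With talin, losing a binding domain can even increase partner recovery, probably because hidden sites become available.

That gain requires other sites to exist. Your separate domains were already free of the full-length protein's restraint, and only R8 bound. Even if talin opens completely, it has nothing else to offer this partner.

So delete R8 at its structural boundaries, preserving the R7 bundle into which it is inserted. Compare deletion, wild-type and GFP alone in three pulldowns, normalised to captured bait. Expect ordinary loss of binding, and read it that way.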